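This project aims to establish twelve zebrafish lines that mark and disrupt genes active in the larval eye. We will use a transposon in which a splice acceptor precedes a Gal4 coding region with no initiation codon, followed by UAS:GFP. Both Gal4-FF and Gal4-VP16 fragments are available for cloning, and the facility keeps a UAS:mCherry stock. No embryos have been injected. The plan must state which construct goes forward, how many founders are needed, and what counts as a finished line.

**Construct.** Gal4-VP16 will be the default. Gal4-FF appears safer, but when it is expressed only as a fusion it can leave a small screen empty, probably because its signal falls below detection. The toxicity of overexpressed Gal4-VP16 has not been evident with trap fusions. Because this guidance rests on one backbone, we will check it in ours.

**Decision before rearing.** Each construct will be injected in the same session at about 25 pg, with and without 25 pg of transposase mRNA. Embryos will be imaged at three days with identical settings. A construct passes if controls without transposase are dark, nearly all embryos with transposase have fluorescent cells, and 20–30% show bright or widespread expression. If Gal4-FF is visibly dimmer, it will be dropped. We will not try to compensate with more founders.

**Sample size.** We will raise the brightest 20–30%. At a planning rate of 0.15 lines per screened founder for Gal4-VP16, twelve lines require about 12/0.15 = 80 founders. We will update this rate from the first crosses. If N founders yield no lines, we will report a 95% upper limit of about 3/N lines per founder.

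**Classification.** Founders will be crossed directly to UAS:mCherry. Patterns showing both colors will count as gene traps. Green-only patterns will be excluded as enhancer traps, which may account for 40% or more of candidates.

**Validation.** Insertions will be identified by inverse PCR or 5′ RACE. A finished line must have an in-frame fusion linked to fluorescence. We will incross carriers, inspect their offspring, and measure wild-type transcript in homozygotes, where anything from almost none to about a third may remain. Fading lines will be retested against mCherry, since the built-in reporter can be silenced while Gal4 stays active.

**Scope.** Proteins with signal peptides will probably be missed, so their absence will not be interpreted biologically.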